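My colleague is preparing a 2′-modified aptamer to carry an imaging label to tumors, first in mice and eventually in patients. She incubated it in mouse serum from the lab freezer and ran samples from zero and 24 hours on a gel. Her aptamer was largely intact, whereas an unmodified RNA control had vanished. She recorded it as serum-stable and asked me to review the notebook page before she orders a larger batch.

The gel shows survival in one tube of mouse serum, which need not predict survival in patients. Even among human sera, a modified aptamer's half-life can vary more than tenfold. Her control cannot reveal whether this serum was gentle or harsh, because unmodified RNA disappears in nearly any serum. Above all, she needs several sera and a comparator of known clinical value. I recommended the following.

1. Collect at least three independent human sera without heat inactivation, and do not pool them. Keep mouse serum as an additional condition.

2. Buy a clinically validated aptamer of similar chemistry, such as pegaptanib's oligonucleotide. Match the probe's PEG status and, if possible, its end protection.

3. Rank the sera by how quickly they degrade this comparator, and freeze aliquots of the harshest for later designs.

4. Run probe and comparator side by side in every serum at 37 °C, at the same concentration and serum fraction. Make time zero by quenching before adding aptamer. Sample at 5, 15 and 30 minutes and 1, 2, 4, 8 and 24 hours, adjusting until several points surround each half-life.

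5. Measure the full-length fraction by denaturing PAGE, fit exp(−kt), and take 0.693/k as the half-life. Give a lower bound if over half remains.

6. Report the probe's half-life divided by the comparator's for each serum. If neither decays, find a more reactive serum.

7. Order the batch if the probe equals or beats the comparator in harsh serum, outlasts the imaging window in ordinary sera, and still binds afterward. Redesign if it is consistently worse, since PEG alone may add little protection.

I added that the evidence behind this schedule and rule is thin, so she should repeat any close result independently. Pegaptanib is injected into the eye, and beating it does not establish that an intravenous probe will work. She must still measure clearance in animals.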